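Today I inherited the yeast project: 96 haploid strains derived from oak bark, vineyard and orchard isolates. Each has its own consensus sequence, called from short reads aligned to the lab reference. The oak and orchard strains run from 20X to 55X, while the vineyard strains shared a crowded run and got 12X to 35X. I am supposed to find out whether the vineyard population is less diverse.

A quick calculation could blame vineyard life for diversity lost through thin sequencing, since shallow consensuses lean toward the reference. Demanding calls in all 96 strains might conceal that by throwing out most real polymorphism.

So my filter belongs on strains. I'll graph reference distance against depth, checking within habitats, and admit strains from the plateau upward. Missing calls can stay, because each pair gets its own denominator of jointly called positions, invariant ones included. Averaging those distances within habitats gives π. If too few vineyard strains qualify, I'll report only their diversity relative to equally shallow oak strains.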